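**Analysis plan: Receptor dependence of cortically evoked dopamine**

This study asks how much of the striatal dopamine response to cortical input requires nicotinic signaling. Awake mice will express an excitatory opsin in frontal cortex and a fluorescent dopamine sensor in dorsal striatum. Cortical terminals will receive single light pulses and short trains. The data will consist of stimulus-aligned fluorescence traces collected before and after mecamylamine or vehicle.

**Primary comparison.** Inference will rest on drug delivered at the recording site through an optofluid cannula. Each animal will receive mecamylamine (2 µg/µL, 0.06 µL/min, 0.6 µL total) and matched saline on separate days in counterbalanced order.

**Rationale.** Systemic treatment at 10 mg/kg can leave this optogenetic response intact despite markedly suppressing sensory responses. An unchanged peak after injection will therefore never be counted as evidence of nicotinic independence, even alongside a successful sensory control.

**Outcome.** Peaks will be taken within two seconds of stimulation, after z-scoring each session's two recordings with their pooled mean and standard deviation. Percent remaining equals 100 × post-infusion peak / baseline peak. Drug and saline values will be paired by mouse at every pulse number.

**Interpretation.** We anticipate a loss of somewhat over half, although support for that estimate is thin and a pilot will check it. Residual release will not be assumed to be non-nicotinic, because blockade may be partial. To assess possible NMDA receptor block, we will test whether evoked cholinergic interneuron calcium signals persist after infusion.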